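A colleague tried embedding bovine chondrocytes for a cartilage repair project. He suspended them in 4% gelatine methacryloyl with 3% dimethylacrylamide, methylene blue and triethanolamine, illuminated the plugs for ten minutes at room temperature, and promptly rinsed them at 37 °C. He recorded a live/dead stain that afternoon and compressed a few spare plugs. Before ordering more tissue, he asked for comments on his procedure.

Move both the cure and the washes to 4 °C, and warm the plugs only afterwards. A solid plug can still hold most of its dimethylacrylamide as free monomer, which cells tolerate much better cold. His prompt rinse warmed them before it could diffuse away, and an afternoon stain would miss the deaths that follow overnight.

Next time he should lower the monomer to 2% or less, mix fresh cells into ink cooled as far as pipetting permits, and illuminate in chilled moulds. Each 50 µL plug then needs one or two ten-minute cold soaks in about 3 mL of medium, followed by new medium for incubation. Thicker plugs may need longer.

The light exposure needs rechecking, because curing is slower in the cold. A blank should stay whole through an hour at 37 °C. He should also standardise the time spent chilling and repeat his compression tests, as cooling beforehand stiffens certain gelatine methacryloyl gels.

The benefit is unproven in chondrocytes. He should confirm their cold tolerance and compare both procedures on days 0, 1 and 7.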